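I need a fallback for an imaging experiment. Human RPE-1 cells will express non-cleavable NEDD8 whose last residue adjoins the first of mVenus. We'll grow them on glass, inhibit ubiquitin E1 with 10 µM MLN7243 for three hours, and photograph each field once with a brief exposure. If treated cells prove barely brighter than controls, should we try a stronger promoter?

Photobleaching would be most people's first suspect, but one brief exposure makes it unlikely.

Consider instead how little room separates your fluorophore from its partner. A domain crowded by its neighbour may never become functional, and making more then mostly adds nonfunctional copies.

NEDD8 in this position nearly extinguishes EGFP in mammalian cells, probably by disturbing folding or maturation. Your mVenus is a close relative and may suffer too, although that needs testing. If so, you'd mistake substantial accumulation for weak expression or an ineffective drug.

Try an eight-residue spacer first. With EGFP, it restores brightness and the fusion is still rapidly destroyed. Image both designs in RPE-1 cells, with and without drug, beside a destabilized mVenus known to fluoresce, then blot those wells together within the linear range. Compare the fluorescence increase per unit of band increase. If the junction is responsible, the original should lag severalfold, and a successful spacer should close the gap.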